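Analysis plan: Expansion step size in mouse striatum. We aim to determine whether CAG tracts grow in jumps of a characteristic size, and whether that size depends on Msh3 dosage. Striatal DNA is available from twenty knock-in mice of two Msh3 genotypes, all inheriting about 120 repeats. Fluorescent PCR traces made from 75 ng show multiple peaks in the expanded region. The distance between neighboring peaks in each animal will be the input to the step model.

Peak reproducibility will be established before any spacing is calculated. Even at this input, expanded peaks can shift between reactions, possibly because few templates amplify, and one chance peak would split a real interval into two false steps.

Every mouse will receive five independent PCRs, run separately. We will tabulate each matched peak's detection count and the mean and standard deviation of its position and height. Only consistent peaks will enter the model, with their uncertainty. Five is a provisional number, to be raised if the scatter requires it. If few peaks recur, we will compare averaged distributions instead.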